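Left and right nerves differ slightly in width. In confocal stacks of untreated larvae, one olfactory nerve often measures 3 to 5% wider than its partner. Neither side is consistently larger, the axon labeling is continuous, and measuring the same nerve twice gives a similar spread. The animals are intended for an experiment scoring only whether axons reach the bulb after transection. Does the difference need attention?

No, the difference needs no attention. Measuring the same nerve twice gives a similar spread, so 3 to 5% is within your measurement error. Neither side is consistently larger and the labeling is continuous, so nothing suggests a developmental problem or damage. Even a real difference that small would be unlikely to affect whether axons reach the bulb.

Go ahead with these animals, without matching or excluding them by width. Your effort is better spent on the transection and scoring:

1. Confirm that each cut is complete, by looking for a clear gap between the stumps just after surgery or imaging the next day. Spared axons can otherwise pass for regeneration.
2. Cut at a consistent position in animals of the same stage, so that the axons have a similar distance to grow.
3. If you cut only one nerve, alternate or randomize the side and keep its partner as a labeling control.
4. Decide beforehand what counts as reaching the bulb, such as labeled axons traceable across the lesion and into the bulb on a set day, and score coded stacks.

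Keep the stacks you already have, since they make a useful reference for what an intact projection looks like at your imaging settings.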